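Spectral fitting in surgery is meant to pick out a tumour marker's glow from the background. Leaked lamp light can make that background rise with wavelength. Forbid a rise, and the stray light contaminates the marker estimate, probably understating weak signals.

Likewise, scoring a rat's satiety as waiting time divided by meal size assumes an empty gut beforehand. Leftover food gets credited to the latest meal, so snacks look unduly filling. In both cases, something assumed corrupts something estimated.

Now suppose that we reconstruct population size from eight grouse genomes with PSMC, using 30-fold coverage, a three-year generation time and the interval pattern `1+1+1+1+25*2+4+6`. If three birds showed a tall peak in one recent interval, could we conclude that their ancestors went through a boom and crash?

Here we assume a division of time and estimate sizes, so a poor division could supply the boom. You might think we're protected, having split the first interval into four. But in mammalian data, splitting creates spikes in some genomes while curing others, probably by spreading informative events too thinly. Unlike freeing the background slope, it is no dependable repair, and we should suspect as much in grouse.

Before concluding anything, also run every bird with `2+2+25*2+4+6` and, crucially, the unsplit `4+25*2+4+6`, since two split runs can share an artifact. Treat a peak that disappears under any pattern as probably false, and one that persists as unresolved. Then choose, bird by bird, the pattern that minimizes single-interval spikes.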